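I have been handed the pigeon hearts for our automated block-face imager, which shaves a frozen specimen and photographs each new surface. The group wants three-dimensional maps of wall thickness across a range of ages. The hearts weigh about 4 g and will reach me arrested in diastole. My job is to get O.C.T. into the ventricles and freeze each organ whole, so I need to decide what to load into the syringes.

My instinct is to restore end-diastolic volume, but that is about threefold too much. Whatever instrument takes the pictures, these hearts must survive freezing, when even one stroke volume can burst the right wall. The medium probably swells against tissue that can no longer stretch.

I only need visible cavities. I will estimate stroke volume as 0.175 × M^1.05 mL, using heart mass in grams, and halve it, giving about 0.38 mL per ventricle. That fraction is provisional, so I will freeze spares, reduce it if they tear, and hold it constant across ages.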